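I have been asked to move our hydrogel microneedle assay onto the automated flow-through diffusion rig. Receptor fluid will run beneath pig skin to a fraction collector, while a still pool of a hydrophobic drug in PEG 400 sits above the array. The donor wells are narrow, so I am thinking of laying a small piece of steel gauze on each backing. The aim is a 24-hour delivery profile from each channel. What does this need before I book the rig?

The flow underneath changes nothing about the top, where I would still have a barely weighted array under liquid. In Franz cells that arrangement can leave needles unswollen and out of the skin, with no delivery from some replicates. If it happened here, I could easily blame the pump or the drug.

I'll give several channels gauze and several a rigid, open grid, inserting all the arrays alike. The grid goes over a 0.5 mm steel spacer ring, which allows swelling, and is clamped between donor chamber and skin before I add the solution. The Franz version is 0.5 mm steel, 28 mm across with about 60 mm² open, under 1 mL. Mine must be cut to fit these wells, so I can't assume it will hold as well.

At 24 hours I'll look for embedded needles in every channel, and keep doing so in later runs. A flat profile from a loose array won't count against the drug. If the gauze holds them all, it stays. If not, and the grid holds more, I'll have grids made for the whole rig.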